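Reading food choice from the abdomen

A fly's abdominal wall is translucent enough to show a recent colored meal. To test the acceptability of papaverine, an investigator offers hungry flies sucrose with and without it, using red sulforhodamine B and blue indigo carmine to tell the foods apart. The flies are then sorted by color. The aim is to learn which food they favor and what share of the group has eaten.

Most investigators would begin by exchanging the dyes on half the plates. This cancels dye preference when both colors remain detectable, but indigo carmine loses visibility over time in food containing papaverine. Meals of blue papaverine can then go unrecorded: exclusive feeders appear unfed, and mixed feeders appear to have chosen plain sucrose. Aversion looks stronger than it is, and sound plates may fail the participation cutoff. Averaging the two arrangements removes only half the error.

Instead, always color the papaverine food with 0.5 mg/mL sulforhodamine B and the plain food with 0.25 mg/mL indigo carmine. Vary their positions, and assess dye preference on additional plates containing only sucrose in the two colors. Express preference as (red − blue)/(red + blue + purple), which is negative for avoidance. State the colored fraction separately, accepting plates where it reaches one half.

This precaution rests on a qualitative observation. To check it, compare each dye with and without the highest papaverine dose, when fresh and after the full storage and feeding period. For compounds that leave both dyes visible, continue to swap.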